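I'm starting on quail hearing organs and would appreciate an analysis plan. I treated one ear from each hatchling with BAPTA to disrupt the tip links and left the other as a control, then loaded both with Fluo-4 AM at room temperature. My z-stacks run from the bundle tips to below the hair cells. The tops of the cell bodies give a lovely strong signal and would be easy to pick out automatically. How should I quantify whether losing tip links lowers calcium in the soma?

Place your measurement boxes in the lower half of each hair cell. The strong signal at the top comes from a zone crowded with mitochondria and endocytic vesicles, which appear to trap AM-loaded dye. It stays bright after tip links break, and room-temperature loading does not fully prevent it. If half your control signal came from that pool, a real 50% decrease would look like 25%. A purely apical box might miss it altogether.

1. Make side views by reslicing along each cell's long axis. Check bundles and somata separately for saturation, and reacquire if the somata are clipped.

2. Trace intensity from bundle to base in several cells from each ear, marking the lowest puncta. The halfway guideline comes from chick and trapping is an inference, so you need these profiles for quail.

3. Set the upper edge of the box midway down the cell body and the lower edge just inside the basal pole. Should puncta cross the midpoint, start lower, applying one rule to both ears.

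4. Leave out extremely bright, extruding cells and any with splayed bundles. A faint bundle alone is no reason for exclusion, because BAPTA should dim it too.

5. Record integrated density if all boxes are the same size, or mean intensity if they differ. Divide by the control mean from the same bird's other ear, and summarize across birds.

6. Measure bundles on their own. If they fade while the somata hardly move, search your boxes for puncta before deciding that soma calcium is stable.

The base can respond despite being far from the bundle, probably because losing transduction current hyperpolarizes the cell and closes basolateral calcium channels. A fall of around half is a reasonable starting expectation, though species and bath calcium may alter it. Tubocurarine at 100 µM offers an independent check. Present your results as uncalibrated fluorescence ratios.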